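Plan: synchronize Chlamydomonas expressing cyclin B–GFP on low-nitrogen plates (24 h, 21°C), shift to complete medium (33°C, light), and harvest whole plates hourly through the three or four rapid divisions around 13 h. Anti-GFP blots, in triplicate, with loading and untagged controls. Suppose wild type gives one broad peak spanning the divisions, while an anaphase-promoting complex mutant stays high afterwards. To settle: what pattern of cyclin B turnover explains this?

The tempting reading is that cyclin B stays high through all the divisions and is destroyed once at the end. But each lane averages a whole plate, so the question is whether that average could reveal destruction within each cycle.

Each division cycle takes roughly 30 to 40 minutes, and any cyclin-free interval would be only part of that. To see the troughs, you would need cells aligned to within about ten minutes and sampled at least as often. Your cells will probably begin dividing over a couple of hours, and you sample hourly. Even complete destruction at every anaphase would therefore give one broad peak.

The mutant doesn't distinguish the two patterns. It should arrest around its first metaphase, so its persistent signal supports APC-dependent destruction without showing how often that normally happens.

The likeliest explanation is that cyclin B accumulates before each mitosis, is destroyed through the APC around anaphase, and is remade for the next round, since mitotic exit and replication relicensing generally require cyclin B–CDK activity to fall. The broad peak then marks the population's division window. Your blots cannot establish this, so image single cells every three minutes or so at 33°C. I would expect one GFP pulse per division.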